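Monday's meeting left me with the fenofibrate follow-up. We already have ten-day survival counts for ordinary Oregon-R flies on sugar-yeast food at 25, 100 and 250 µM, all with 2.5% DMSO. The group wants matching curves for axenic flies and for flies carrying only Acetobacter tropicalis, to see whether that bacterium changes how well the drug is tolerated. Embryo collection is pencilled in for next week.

Before collecting anything, I need a solvent level that the most vulnerable flies can live on. Our healthy conventional controls do not settle that, because without microbes, adults can be killed by 2.5% DMSO alone. I could end up reporting bacterial detoxification of a drug that had done nothing. Nor would DMSO-free vials save the run, as I cannot extract a dose response from flies already dying of the carrier.

Here is my order of work.

1. I will set DMSO at 0.25%. This is a provisional choice, since the evidence covers one strain and the toxic threshold is unknown.

2. I will make stocks at dose divided by 0.0025, which comes to 10, 40 and 100 mM. A 200 mL batch of food takes 500 µL.

3. I will inspect the strongest stock before sterile filtration, which would silently remove undissolved drug. If it is cloudy, I can drop the highest dose, mix the powder straight into food, or validate another carrier. I will not increase DMSO without trying it on axenic flies.

4. I will hold axenic adults on our sugar-yeast food for ten days, with and without vehicle. Females and males get separate tallies, because either can succumb to a chemical at roughly half the concentration that kills the other.

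5. I will run all three fly groups at the new level across all doses. New conventional curves will replace the old ones in the comparison.

6. I will include vehicle and DMSO-free vials for each group, making six control arms per sex. Flies carrying A. tropicalis can do worse on 0.25% than axenic flies, so a clean pilot does not clear them.

Any group that loses more flies on vehicle sends me back to repeat at a lower level. If none does, I will estimate fenofibrate's effect against each group's vehicle arm and compare those estimates.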